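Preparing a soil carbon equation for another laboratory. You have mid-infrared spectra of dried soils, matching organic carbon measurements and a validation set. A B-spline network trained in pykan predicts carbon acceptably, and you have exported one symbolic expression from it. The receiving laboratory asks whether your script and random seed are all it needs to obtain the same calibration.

Problem: They may not be. Symbolic conversion can vary drastically between identical runs despite an unchanged network score.

Check: Try ten seeds. Repeat three or more, including the weakest and the one being shipped, six times, with and without restarting Python. Store every expression. Calculate validation fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from expression outputs e and network outputs n. Count scores below 0.5, a rough guide, as failures, and inspect carbon errors too.

Remedy: Send the saved expression itself, or retrain with Chebyshev edges, which give a formula without conversion.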